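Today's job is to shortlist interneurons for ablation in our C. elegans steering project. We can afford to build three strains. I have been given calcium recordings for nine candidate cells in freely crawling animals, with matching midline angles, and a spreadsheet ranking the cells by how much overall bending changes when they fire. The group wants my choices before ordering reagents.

That ranking could bury our best candidate. Undulation and turning tend to move oppositely, so a cell linked to swapping them may score near zero overall. I'll fit one set of eigenworms by PCA on wild-type postures, rebuild each frame from the first two for undulation, and take the remainder as turning. Summing absolute angles within each gives two amplitudes, which I'll average around each cell's calcium peaks during forward crawling. I'll rank on changes in either, judged against time-shifted traces. The ablations can then test causation.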